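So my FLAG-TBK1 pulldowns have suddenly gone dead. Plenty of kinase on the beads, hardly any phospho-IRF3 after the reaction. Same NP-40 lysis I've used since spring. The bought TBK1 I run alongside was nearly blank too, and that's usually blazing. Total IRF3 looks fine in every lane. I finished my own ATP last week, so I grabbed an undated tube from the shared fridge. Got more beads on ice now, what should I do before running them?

Replace the ATP before you run those beads. Your bought TBK1 failed too, which points to something shared by the reactions, and the undated tube is the obvious change. It may have hydrolysed, or may not be the concentration you assumed.

Get a trusted frozen aliquot or make fresh from powder. About 55 mg/ml of the disodium salt gives 100 mM, though check the formula weight for water content. Bring it to pH 7 with NaOH and freeze single-use aliquots. The rATP from an in vitro transcription kit will also do in a pinch. Make fresh kinase buffer while you're at it, with 10 mM MgCl2 and 1 mM DTT, and use 100 to 200 µM ATP.

Keep the beads on ice, covered in buffer with phosphatase inhibitors, and don't freeze them. A few hours is usually fine, but I wouldn't hold them all overnight waiting for a test blot. Wash half twice in kinase buffer and run them today with the new ATP for 30 minutes at 30°C, keeping the rest cold as a backup. Alongside, run bought TBK1 with new ATP, fridge ATP and no ATP, all in the fresh buffer. Load an old positive reaction on the gel too, if you have one.

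If only the new ATP works, you're done. If both work, the old buffer was probably at fault, perhaps from missing magnesium. If even the old positive sample is blank, it's detection, so use a fresh phospho-IRF3 antibody dilution in BSA/TBST and check the secondary. In that case, your earlier reactions may only need reblotting. If the old sample lights up but all the new reactions fail, try another IRF3 aliquot, since a normal total band doesn't prove it's still a good substrate.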